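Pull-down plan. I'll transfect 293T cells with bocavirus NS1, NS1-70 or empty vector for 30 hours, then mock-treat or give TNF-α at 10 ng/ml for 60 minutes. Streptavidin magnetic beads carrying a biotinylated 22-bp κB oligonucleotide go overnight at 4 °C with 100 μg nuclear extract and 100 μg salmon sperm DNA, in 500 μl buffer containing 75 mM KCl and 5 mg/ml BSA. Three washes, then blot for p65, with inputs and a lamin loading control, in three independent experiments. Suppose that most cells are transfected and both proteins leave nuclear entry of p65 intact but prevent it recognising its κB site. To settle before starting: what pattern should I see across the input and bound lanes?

Your key comparison is between TNF-treated extracts containing similar amounts of p65, so the question is what else could change or mask its recovery. Sticking to beads or generic DNA would not cancel between mock and TNF lanes, because it would rise with nuclear p65. To hide inhibition, though, it would have to rival specific binding. With 100 μg of competitor DNA, abundant BSA and three washes, that is unlikely given p65's strong preference for κB sites. A mutant-site oligonucleotide would confirm this, but I would not expect it to alter the result.

The viral proteins could also change nuclear p65 abundance or extract yield relative to empty vector. Lamin checks loading but cannot establish equal p65, so compare each bound signal with its own p65 input. With nuclear entry intact, any difference should be modest. Untransfected cells will contribute normal p65, but as a minority they should only leave a residual band.

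In the inputs, expect little p65 in all three mock samples and a strong, similar increase after TNF-α with vector, NS1 and NS1-70, with even lamin throughout. In the bound lanes, expect faint or absent p65 in the mocks, a strong band for vector plus TNF-α, and markedly weaker bands for NS1 and NS1-70 plus TNF-α. Lamin should be essentially absent from the beads. A lower bound-to-input ratio despite preserved nuclear accumulation is the signature of impaired DNA binding, although it will not tell you whether the proteins act on p65 directly.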